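A billion copies of a gene vector sounds modest to someone used to gene delivery. Used to model brain vessel malformations in a newborn mouse, it produces dozens of lesions and shortens life. Customary doses are meant to reach many cells, whereas sparse lesions need only rare events, and newborn vessels may be especially susceptible. In general, a familiar figure pulls our estimates towards the cases that made it familiar.

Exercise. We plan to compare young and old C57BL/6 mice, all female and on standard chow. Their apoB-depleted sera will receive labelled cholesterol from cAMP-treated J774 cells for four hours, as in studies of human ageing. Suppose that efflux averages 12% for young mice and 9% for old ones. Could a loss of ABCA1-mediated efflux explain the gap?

Solution. Human studies supply the familiar figure here, as routine gene delivery does for the dose. Because ABCA1 contributes substantially with human serum, three points seems an easy amount for it to lose. That estimate is too high, and would send us after the wrong pathway. Unlike the dose, however, this share is something to measure, and we cannot simply adjust it.

With mouse serum, expect ABCA1 to provide about 1 point of a 10–12% total, with a range of 0–2. Even its complete loss would be unlikely to explain three points. Since that range comes from one laboratory, let paired measurements decide. Incubate cells for 16–18 hours with or without 0.3 mM cpt-cAMP, and test every serum on both in triplicate or more. After blank correction, subtract untreated from treated efflux for each mouse. If other routes explain the gap, it should persist in the untreated cells.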